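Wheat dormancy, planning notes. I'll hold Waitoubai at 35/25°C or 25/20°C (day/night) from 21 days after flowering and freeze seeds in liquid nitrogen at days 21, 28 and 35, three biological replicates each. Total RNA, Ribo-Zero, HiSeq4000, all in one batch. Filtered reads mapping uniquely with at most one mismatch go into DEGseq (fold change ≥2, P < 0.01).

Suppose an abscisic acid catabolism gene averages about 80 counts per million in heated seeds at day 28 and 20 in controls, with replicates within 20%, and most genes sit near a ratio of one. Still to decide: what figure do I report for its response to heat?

Your number begins as transcript in a whole seed, so the first question is whether the two sets of seeds are comparable. Heat speeds grain development. With equal day and night lengths, the regimes average 30 and 22.5°C, which puts the heated seeds roughly 50 degree-days, or two to three control days, ahead by day 28. Some of the difference could reflect that advance, but it is still a consequence of the treatment. Your day 21 and 35 controls will help show whether the gene rises with age anyway.

Liquid nitrogen then preserves the RNA, and Ribo-Zero retains transcripts regardless of poly(A) tail length. What remains is counted as a share of the library, so a collapse in abundant storage protein transcripts under heat could inflate everything else. To explain your result, though, that would have to lift most genes about fourfold, and yours sit near one. Composition is therefore not driving the difference.

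At mapping, bread wheat's three similar subgenomes mean that some reads will be discarded as ambiguous, while differences between Waitoubai and the reference will push others past your mismatch limit. Those losses lower the counts, but the same cultivar and sequence are present in both treatments, so about the same fraction is lost and it cancels in the ratio. It would matter more if you were comparing homoeologues with one another. At an illustrative 20 million mapped reads, you would have about 1,600 reads against 400, so counting noise is small, and replicate variation of 20% is far below the effect.

Report about a fourfold increase in relative transcript abundance, or a log2 fold change of about +2, in seeds at 35/25°C versus 25/20°C at 28 days after flowering, following seven days of treatment. Give the means of 80 and 20 counts per million alongside it, with the replicate spread.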